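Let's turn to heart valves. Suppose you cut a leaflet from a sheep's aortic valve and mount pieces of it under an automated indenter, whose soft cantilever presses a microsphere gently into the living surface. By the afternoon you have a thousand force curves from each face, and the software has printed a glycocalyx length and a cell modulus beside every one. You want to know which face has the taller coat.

Don't average that column yet. Excised endothelium includes bare spots, and the brush model misreads their stiffening with depth as a short coat on a stiff cell. The face with more gaps will therefore look thinner. Sort first, by fitting a two-component Gaussian mixture to log length and log deep modulus. The long, soft group is covered. Report its share of the sites, and calculate length from that group alone. Support for this is still slim, so check that your groups are distinct and form patches on the leaflet.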